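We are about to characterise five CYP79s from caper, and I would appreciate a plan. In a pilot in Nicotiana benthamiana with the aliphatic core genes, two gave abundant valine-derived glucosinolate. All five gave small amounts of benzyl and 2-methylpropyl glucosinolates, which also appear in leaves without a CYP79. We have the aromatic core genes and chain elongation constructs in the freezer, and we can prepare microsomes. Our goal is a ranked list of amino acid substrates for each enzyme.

Your small peaks need the most care. Host background can vanish when an active CYP79 is added, so routine subtraction may underestimate production by as much as the entire background. Extra replicates cannot correct this bias.

1. Run no-CYP79 leaves and active enzymes of different specificity alongside the candidates. Use CYP79D2 to examine the benzyl background and CYP79A2 for the 2-methylpropyl background. Keep the downstream genes and every strain's dose the same, and measure all products in all controls.

2. Tabulate unsubtracted amounts together with the controls and detection limits.

3. See whether the unrelated enzyme lowers each background. If so, host and enzyme contributions do not simply add. Subtract only where background proves stable. For products far above background, the choice hardly matters.

4. Express any attributed amount as a range from max(0, M − B) to M, with M the candidate mean and B the no-CYP79 mean. This leaves out sampling error and assumes that the candidate does not increase host production.

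5. Count a significant excess over B as support for a substrate, and a match to B as unresolved. For your two strong enzymes, a peak that persists when a comparably active control abolishes it suggests weak activity. Check for oxime formation in microsomes supplied with that amino acid alone.

6. Repeat with the aromatic core genes before ranking or rejecting substrates. Both sets handle both classes, but switching can shift a yield severalfold or change a weak enzyme's main product.

7. Put chain elongation in its own treatment at matched doses, since even an abundant product may disappear there.

Suppression has only slender evidence behind it, from highly active enzymes, and competition is an untested explanation. Your three weaker candidates may suppress less, so never use the unrelated enzyme as a substitute blank. The final lists will describe what each enzyme accepts in this host with these partners, and will not establish its role in caper.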